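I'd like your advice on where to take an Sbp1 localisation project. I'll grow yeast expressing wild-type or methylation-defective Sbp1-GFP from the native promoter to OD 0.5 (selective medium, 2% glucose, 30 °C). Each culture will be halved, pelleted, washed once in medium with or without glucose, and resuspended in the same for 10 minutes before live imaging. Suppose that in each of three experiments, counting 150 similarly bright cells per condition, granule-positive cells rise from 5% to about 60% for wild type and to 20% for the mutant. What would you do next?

Yeast shut down translation within minutes of losing glucose, and pelleting plus one wash should dilute 2% glucose roughly a thousandfold or more. Could the mutant simply have escaped the stress? Poor washing would have to single it out three times, while identical handling took wild type from 5% to 60%. That is implausible, so I would accept that the mutant has reduced granule localisation at 10 minutes.

Next, I would ask whether methylation explains it by imaging both proteins in HMT1 and hmt1Δ cells, with Edc3-mCherry marking P-bodies. If losing Hmt1 lowers wild type to about 20% without worsening the mutant, methylation is implicated. If wild type stays near 60%, pursue the altered residues themselves.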